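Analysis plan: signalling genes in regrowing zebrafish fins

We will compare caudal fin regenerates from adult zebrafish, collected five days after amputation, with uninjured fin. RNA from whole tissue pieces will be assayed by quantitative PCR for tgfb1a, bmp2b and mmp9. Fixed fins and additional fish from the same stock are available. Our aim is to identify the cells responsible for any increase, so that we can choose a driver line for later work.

Zebrafish red cells keep their nuclei, and every fin piece will contain some. In adult newts, erythrocytes express TGFβ1, BMP2 and matrix metalloproteases and accumulate in blastema vessels. If fins behave similarly, a fold change could reflect extra blood and lead us to the wrong driver. That evidence is from a single newt species, with mixed results from other laboratories, so we will test whether it applies here.

We will first assay all three targets in whole blood, together with both fin groups. For any target detected in blood, we will assay purified erythrocytes to exclude leukocytes. The newt procedure washes cells on a 15 µm mesh and spins the retained fraction through 30% Ficoll at 100 g for 20 minutes. Zebrafish cells are much smaller, so we will adapt the separation and verify purity microscopically. Reactions lacking reverse transcriptase will reveal any signal from genomic DNA.

The choice of driver will rest chiefly on in situ hybridization of day-five sections, because secreted proteins may be found away from their source. We will mark vessel walls, identify erythrocytes and score each positive cell as inside or outside a vessel. A stained nucleus will not count as evidence of a resident cell. Negative controls will establish autofluorescence.

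We will also measure adult globin RNA throughout. Dividing the target-to-globin ratio of purified erythrocytes by that of fin tissue, on a linear scale, approximates the red cell share. This calculation is unvalidated and treats circulating and local cells as equivalent, although maturity and proximity to a wound may alter expression. We will therefore read it against the sections.

Any increase that we cannot localize will be reported as whole-fin enrichment, possibly from resident cells or accumulated erythrocytes. A confirmed red cell signal will be kept as a finding of possible functional interest.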